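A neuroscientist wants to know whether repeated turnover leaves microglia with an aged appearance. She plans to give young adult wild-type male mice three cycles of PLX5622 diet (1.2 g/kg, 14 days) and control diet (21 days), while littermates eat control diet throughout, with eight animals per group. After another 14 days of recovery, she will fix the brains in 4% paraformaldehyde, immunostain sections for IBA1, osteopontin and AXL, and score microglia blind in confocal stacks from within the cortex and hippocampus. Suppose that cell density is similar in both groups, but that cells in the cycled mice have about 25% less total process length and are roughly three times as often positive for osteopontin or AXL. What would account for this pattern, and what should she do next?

Each round of PLX5622 removes most microglia and makes the survivors divide to refill the brain, so normal density can conceal a long replicative history. The drug also inhibits CSF1R in survivors and affects other macrophages. However, your mice will have been off it for 35 days, ample time for clearance, and without irradiation or barrier damage, repopulation comes overwhelmingly from resident microglia. Lingering drug or incoming IBA1-positive monocytes are therefore unlikely explanations.

Withdrawal has its own effect, because newly repopulated microglia have short processes and can express osteopontin and AXL. That would matter greatly in the first week or two, but after a single depletion they are largely back to normal by about a month. Immaturity probably contributes little at five weeks.

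Fixation adds background fluorescence, and microglial lipofuscin can look like punctate staining. Fixation is shared between groups, but turnover could increase lipofuscin and inflate your positive counts. A section without primary antibodies from each group will reveal that, and it would not explain the shorter processes.

The likeliest reading is that repeated turnover has left a restored population with a lasting, aged-like appearance, and you can report it in those terms. Next, compare these mice with naturally aged animals and with a single-cycle group given the same 35-day recovery, to establish how close the resemblance is and whether it accumulates with cycles. A later harvest would test persistence. If you want to claim senescence, add p16, telomere or DNA-damage measurements, since osteopontin and AXL also mark reactive microglia.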